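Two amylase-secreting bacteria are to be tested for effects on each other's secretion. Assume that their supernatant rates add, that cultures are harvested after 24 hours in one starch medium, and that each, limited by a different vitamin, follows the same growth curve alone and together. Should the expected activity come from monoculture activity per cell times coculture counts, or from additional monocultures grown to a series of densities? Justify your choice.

Both methods transfer a measurement from one culture to another. A per-cell value can transfer badly when total output saturates, because it then depends on population size. For amylase, this inflates the prediction for a strain that multiplies further in company and deflates it for one that declines, creating false interactions.

The error requires a change in density, however, and neither species undergoes one. Whatever shape its activity curve has, the monoculture already measures the very point required. A density series would add work without changing the expectation.

Choose the first method. Multiply each per-cell activity by its coculture count, add the two, and compare the observed rate with that total.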